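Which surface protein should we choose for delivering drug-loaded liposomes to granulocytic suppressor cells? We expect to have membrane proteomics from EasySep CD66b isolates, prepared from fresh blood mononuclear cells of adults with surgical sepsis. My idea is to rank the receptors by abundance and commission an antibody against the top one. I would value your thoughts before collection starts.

Your top receptor could belong to the wrong cell. In adult surgical sepsis, these isolates contain CD66b-low CD14⁺ monocytic cells in addition to CD66b-high granulocytes, and proteomics pools them.

Before lysis, stain aliquots for CD14 and CD66b and count both populations, using a live-cell gate that admits monocytes. If the monocytic share could alter the ranking, treat the list as describing a mixture. Try sorting CD66b-high CD14⁻ cells first, although success isn't assured, and reassess composition, recovery and activation. Commission the antibody once the receptor is traced to granulocytes.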